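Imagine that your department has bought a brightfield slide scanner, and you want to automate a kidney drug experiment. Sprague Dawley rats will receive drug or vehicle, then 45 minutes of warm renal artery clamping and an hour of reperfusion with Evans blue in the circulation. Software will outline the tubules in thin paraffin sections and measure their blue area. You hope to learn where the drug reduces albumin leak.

Immunostain the slides for albumin before you scan anything. Your scanner is a brightfield microscope, and leaked Evans blue goes unseen in these sections however dark the kidney looked. The software would find blue vessels and almost no blue tubules in either group, leaving your drug nothing to reduce.

So quench endogenous peroxidase and incubate overnight at 4 °C with rabbit monoclonal anti-albumin, diluted 1:1000 in 10% goat serum. Give the peroxidase secondary 50 minutes at 1:400, diaminobenzidine five minutes, and hematoxylin one. Remember that hemoglobin can generate brown by itself. Inspect injured tissue without primary antibody, and with diaminobenzidine alone, before setting thresholds.

Now teach the software to disregard vessels and small absorption droplets, which stain in healthy kidneys too. As a starting score, ask what percentage of tubules in each zone have brown lumens or diffusely brown cytoplasm.

I offer this as a workable approach, without claiming a demonstrated advantage on matched sections. Let the dye document gross leak, and train your classifier on the albumin stain.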